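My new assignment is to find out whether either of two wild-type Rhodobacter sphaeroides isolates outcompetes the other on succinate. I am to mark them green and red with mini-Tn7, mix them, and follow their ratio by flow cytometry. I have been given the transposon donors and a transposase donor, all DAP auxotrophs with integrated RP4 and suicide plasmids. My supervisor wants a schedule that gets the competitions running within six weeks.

Both recipients are wild-type R. sphaeroides, where two RP4 donors alone can give no integrants, leaving me nothing to compete. Every tagging mating therefore gets an additional DAP-auxotrophic pEVS104 helper, however unnecessary that seems. Week one also goes to introducing constitutive tnsABCD on pBBR1 into each isolate, because ready-made transposase should improve recovery considerably. I'll mate those recipients after growth under selection, then allow time for unselected growth and patching to lose the plasmid. With so little evidence across isolates, I'll check yields early, and compare tagged strains with their parents before competing them.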